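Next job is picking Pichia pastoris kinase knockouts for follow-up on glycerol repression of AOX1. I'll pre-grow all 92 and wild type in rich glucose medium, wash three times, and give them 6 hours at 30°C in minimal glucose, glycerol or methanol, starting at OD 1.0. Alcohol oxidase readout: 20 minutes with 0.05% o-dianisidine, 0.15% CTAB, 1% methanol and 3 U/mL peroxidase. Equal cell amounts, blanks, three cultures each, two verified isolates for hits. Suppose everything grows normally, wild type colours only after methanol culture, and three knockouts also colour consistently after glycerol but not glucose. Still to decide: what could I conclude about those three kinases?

The peroxidase and o-dianisidine assay with CTAB is an established way to detect alcohol oxidase in methylotrophic yeasts. It relies on detergent admitting the reagents, on methanol-dependent peroxide coming from that enzyme, and on repressed cells containing almost none. Pichia has these properties, and the wild-type pattern shows that the assay works under these conditions. Differences in permeability or competing catalase could alter colour intensity, but would hardly reveal activity where there is essentially no enzyme.

Activity is several steps removed from transcription, so a knockout might instead improve translation, assembly or stability. To explain these hits, however, there would have to be a substantial supply of transcript or protein to act on. AOX1 is controlled mainly through transcription and is nearly silent on glucose and glycerol. Glucose pre-growth also leaves no appreciable enzyme pool for a degradation mutant to retain. Increased transcription is therefore much the likelier explanation.

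Glycerol exhaustion could relieve repression, but six hours from OD 1.0 allows only about two doublings, too few to consume a usual 1% supply. Normal growth also argues against starvation from an inability to use glycerol.

The three kinases are each needed, directly or indirectly, to keep alcohol oxidase fully repressed on glycerol, while glucose repression remains effective without them at this assay's sensitivity. With agreement between verified isolates, they are sound follow-up candidates, most likely affecting AOX1 transcription. AOX1 mRNA or a promoter reporter would confirm that, although neither would establish direct phosphorylation of a promoter regulator.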